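An overlay assay is meant to reveal which bacteria make antimicrobials. Molten agar carrying a test strain is poured over their growth sites, and clear zones mark activity. Poorly diffusing peptides can leave distant streaks, probably because pouring drags them along, so the wrong isolate may be credited. In general, the step that probes a surface can also rearrange it.

Exercise.

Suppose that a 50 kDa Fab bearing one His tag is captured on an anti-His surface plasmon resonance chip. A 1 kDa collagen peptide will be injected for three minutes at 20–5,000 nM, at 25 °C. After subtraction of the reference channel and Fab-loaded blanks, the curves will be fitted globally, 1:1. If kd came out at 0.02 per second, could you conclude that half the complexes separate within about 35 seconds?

Solution. The Fab corresponds to the surface deposit, and the injection to the pour. The match is imperfect, since blanks would correct for loss caused by flow alone. Here antigen binding itself can apparently release Fab, and no antigen-free blank reproduces that. At this mass ratio, losing 1% cancels half the maximum signal. Forcing decay to zero should then overestimate kd, so the complexes may last longer.

Inspect for downturns and negative tails that increase with concentration, ruling out reference binding. If you find them, fit each association separately, ending before its downturn, and plot observed rate against concentration to get ka as the slope. Fit dissociation to an exponential plus an unconstrained offset. Quote a half-life only if this kd is compatible with the plot's intercept and does not rise with concentration.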